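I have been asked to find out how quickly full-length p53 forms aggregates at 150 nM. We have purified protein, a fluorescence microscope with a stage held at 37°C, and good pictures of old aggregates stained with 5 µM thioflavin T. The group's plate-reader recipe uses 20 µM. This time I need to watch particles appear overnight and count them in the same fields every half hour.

My dye will be there while the protein assembles, so I cannot simply borrow either recipe. Even 10 µM can inhibit dilute p53 aggregation, leaving me with falsely low counts. I will start at 1 µM, which shows single aggregates without appreciably disturbing their formation. No safe ceiling is established, so I will also incubate my 150 nM protein with 0, 0.5, 1, 5 and 10 µM dye, equalize the dye at the end, and compare particle counts, areas and intensities. I will keep the lowest level that is visible live and matches the dye-free incubation.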